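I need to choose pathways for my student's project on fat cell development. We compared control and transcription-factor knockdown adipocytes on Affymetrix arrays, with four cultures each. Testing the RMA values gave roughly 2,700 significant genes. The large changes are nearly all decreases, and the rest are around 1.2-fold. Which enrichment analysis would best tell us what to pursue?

Check the list before running any enrichment. With such one-sided regulation, RMA can leave intensity-dependent skew that creates most of the small hits, so pathways may score merely because their genes share an expression level. Plot the between-group log2 difference against average expression. If the trend departs from zero, repeatedly discard the genes with the most variable ranks across all arrays, re-ranking each round, until 5,000 remain. Using only these, fit each array's deviation from a trimmed-mean reference against intensity by lowess. Subtract the curves from all genes, confirm flatness, retest, and use that list for enrichment.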